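A cell biologist would naturally assume that disabling an important sorting factor must slow protein export from the Golgi, the cell's dispatch centre. Yet without the factor AP-1, cargo can leave on time through tubules that apparently skip sorting. The delay emerges when the microtubules supporting those tubules are also disrupted.

Similarly, two proteases clip the surface protein annexin A2 on endothelial cells grown in serum. Their products are almost equal in size, so inhibiting either leaves a similar band on a blot. In both cases, the measurement cannot tell which route did the work.

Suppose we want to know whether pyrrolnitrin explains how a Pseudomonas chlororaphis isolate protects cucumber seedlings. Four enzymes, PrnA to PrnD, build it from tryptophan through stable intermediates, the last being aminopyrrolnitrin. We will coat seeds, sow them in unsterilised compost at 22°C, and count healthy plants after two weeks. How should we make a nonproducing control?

A seedling count records an outcome without its history. If something replaces the step we remove, the outcome survives and we dismiss a real contributor. Here, compost organisms might supply an intermediate, bypassing a prnA deletion as the tubules bypass sorting. Pyrrolnitrin would then look irrelevant while still protecting plants. That is only a suspicion for this isolate.

Unlike the two proteases, both supplies need the same finishing enzyme, so one well-placed deletion should stop both. An early deletion cannot exclude the product in compost, even if cultures make none.

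1. Delete prnD in frame, and compare it in compost with the parent and a prnA deletion.
2. Grow all three with and without a noninhibitory dose of aminopyrrolnitrin, including solvent and intermediate-only controls. Measure pyrrolnitrin by HPLC.
3. Compare colonisation and complement prnD.
4. If only losing prnD weakens protection, and feeding restores production to the prnA mutant but not the prnD mutant, report probable synthesis from external precursor.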